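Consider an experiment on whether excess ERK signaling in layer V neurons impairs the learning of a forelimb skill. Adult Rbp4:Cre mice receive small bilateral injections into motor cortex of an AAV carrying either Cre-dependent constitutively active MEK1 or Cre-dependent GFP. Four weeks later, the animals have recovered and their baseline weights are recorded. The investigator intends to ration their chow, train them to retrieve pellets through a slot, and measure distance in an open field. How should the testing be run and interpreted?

Conventional mild food restriction is appropriate for these animals.

It becomes dangerous when Rbp4:Cre is bred to an activated MEK1 allele. Every cell then carries the allele, and because the driver also recombines in liver, the offspring develop enlarged livers. They can sicken and die on ordinary rations, so they are fasted for just 2-4 hours before a 5-minute session, and any inactivity may be systemic. Here, the construct was injected locally into cortex. Cre in the liver has no inherited MEK1 transgene to switch on, and the usual procedure applies.

1. Run the open field before rationing begins, since hunger changes activity. Keep the arena, lighting and time of day constant, and add a rotarod test to assess coordination.
2. Give both groups a measured daily ration that maintains at least 90% of initial weight, following the approved animal protocol. Check weight and condition daily, and restore food and seek veterinary advice if a mouse becomes unwell.
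3. Introduce the reward pellets in the home cage, habituate each mouse to the chamber, and shape reaching through the slot.
4. Apply a participation criterion chosen in advance, such as 20 reaches during shaping, and record exclusions in each group.
5. Train both groups in daily sessions of equal length. With the scorer blind to treatment, calculate success rate as successful retrievals divided by attempts.
6. Confirm that the GFP controls improve, then compare learning curves and attempt counts, treating the mouse as the experimental unit.
7. Verify the position and laminar distribution of expression in brain sections.

Because both groups share the driver, surgery and feeding schedule, a reliable behavioral difference can reasonably be attributed to MEK1 activation in the targeted cortical neurons. The design calls for no special liver screen.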